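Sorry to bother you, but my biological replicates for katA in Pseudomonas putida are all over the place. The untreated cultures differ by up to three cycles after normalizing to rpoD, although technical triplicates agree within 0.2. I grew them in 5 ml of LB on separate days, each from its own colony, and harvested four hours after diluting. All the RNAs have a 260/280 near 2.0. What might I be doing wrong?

Most likely your cultures are at different growth stages. Four hours in LB can land near the end of exponential growth, when catalase expression and rpoD can both shift. Dilute equally aged overnights to OD600 0.02 and harvest at a fixed OD, say 0.4.

Aeration is next, so use 10 ml in 100 ml flasks at 30°C and 200 rpm. Stick to one batch of LB kept dark, because light generates peroxide in it. Handling can also change the message within minutes, so harvest straight into RNAprotect.

Before regrowing, look at your raw Cqs. If rpoD varies by over a cycle at equal input, check RNA integrity and no-RT controls, which 260/280 can't replace, and add a second reference. Then grow three cultures side by side to see whether they tighten. If they don't and you're using plastic, compare with glass at the same fill and shaking, since some plastics can alter a bacterial gene's expression, though that's a long shot for katA.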